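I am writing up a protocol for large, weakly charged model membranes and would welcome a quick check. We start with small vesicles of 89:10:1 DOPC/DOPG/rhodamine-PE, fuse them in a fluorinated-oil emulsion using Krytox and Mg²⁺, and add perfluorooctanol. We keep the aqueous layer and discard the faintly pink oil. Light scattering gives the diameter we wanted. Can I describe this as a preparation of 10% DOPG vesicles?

The pink oil suggests that lipid is leaving your membranes. This route keeps dye and DOPC only about one third as efficiently as DOPG, so your nominal 10% could be 25%.

Run input and product through LC-MS with internal standards. Take each lipid's product/input ratio relative to DOPG's, divide its target percentage by that value, and renormalize to 100%. Expect to need around 3.6% DOPG initially. Because this adjustment is extrapolated from sparse evidence, try mixes on either side and assay the finished vesicles before putting a percentage in your protocol.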